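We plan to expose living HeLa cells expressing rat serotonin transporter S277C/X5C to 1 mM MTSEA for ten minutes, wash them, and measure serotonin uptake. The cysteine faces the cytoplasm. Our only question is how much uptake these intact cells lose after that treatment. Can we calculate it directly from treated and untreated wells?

The quantity wanted is uptake by intact cells. Assuming transporters act independently, fractional loss equals the fraction modified times the fractional activity each loses. Poor access shrinks the first factor, which misleads anyone trying to infer the second from binding in poorly permeabilized cells. You want the product, so limited access belongs in your answer. Digitonin at 25 μg/mL would nearly abolish uptake itself. Leave detergent out, subtract fluoxetine-resistant background, and report 1 − (treated uptake/untreated uptake) as the effect on intact cells, even if it is zero.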